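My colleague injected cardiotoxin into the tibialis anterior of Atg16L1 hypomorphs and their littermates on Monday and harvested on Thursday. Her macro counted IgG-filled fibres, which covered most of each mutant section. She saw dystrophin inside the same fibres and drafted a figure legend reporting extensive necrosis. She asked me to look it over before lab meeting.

Split the positive fibres by morphology, with genotypes hidden. Any that retain normal dimensions, shape and peripheral nuclei, with no infiltrate around them, should be scored leaky. Necrosis requires surrounding or invading cells. The macro could greatly exaggerate mutant death, because fibres can admit IgG, internalise dystrophin and apparently still recover.

That recovery is inferred from little evidence, so add a day 6 harvest. Look in the equivalent zone for full-sized fibres with peripheral nuclei, as opposed to small, centrally nucleated ones making embryonic myosin. Loss of IgG alone fits either fate.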